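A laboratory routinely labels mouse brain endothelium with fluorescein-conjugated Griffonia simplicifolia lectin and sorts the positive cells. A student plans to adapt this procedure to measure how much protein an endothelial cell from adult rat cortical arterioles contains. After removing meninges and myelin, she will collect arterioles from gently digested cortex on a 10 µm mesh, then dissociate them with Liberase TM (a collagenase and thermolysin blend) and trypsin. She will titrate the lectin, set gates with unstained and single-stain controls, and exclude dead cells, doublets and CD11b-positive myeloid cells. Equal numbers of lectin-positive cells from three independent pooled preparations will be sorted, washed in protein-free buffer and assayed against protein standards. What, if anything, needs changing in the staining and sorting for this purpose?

For your measurement to work, the sorted events must be intact single cells, their protein must be mostly their own, and they must be endothelial.

Your viability and doublet gates address the first requirement, and protein-free washing removes carried-over medium and enzymes. Bound lectin adds little: even a million molecules weigh about 0.2 pg, against tens of picograms or more in a cell. The proteases will trim surface proteins, so the result describes dissociated cells, but most protein is intracellular and protected.

That leaves identity, which rests on the lectin's record in mouse brain. The lectin recognizes sugars, chiefly terminal α-galactose for the commonly used form, and their distribution varies with species, age and vessel type. You are moving to adult rat arterioles, and nothing stated shows that it labels their endothelium well or selectively. Excluding CD11b-positive cells deals with microglia and macrophages, but your preparation will be rich in smooth muscle cells, which pass that gate. They could bind lectin directly or through adhering basement membrane, while the endothelium might stain weakly.

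Would your controls reveal this? Titration and unstained and single-stain samples distinguish signal from background, but cannot say which cells carry it. Three preparations could reproduce the same mistake. Nor would the protein assay warn you, since any cell gives a plausible reading. If a quarter of the sorted cells were mural cells with twice the protein, for example, your estimate would be 25% too high.

The marker is therefore what needs changing. Define the endothelial gate with an antibody validated against rat CD31, keeping your dead-cell, doublet and CD11b exclusions. Because trypsin and thermolysin can remove surface epitopes, first confirm that the chosen clone still resolves a distinct population after your exact digestion. Then stain an aliquot from that pilot sort for an intracellular endothelial marker, such as ERG, and for smooth muscle actin, to establish purity before you collect the three preparations for protein measurement.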